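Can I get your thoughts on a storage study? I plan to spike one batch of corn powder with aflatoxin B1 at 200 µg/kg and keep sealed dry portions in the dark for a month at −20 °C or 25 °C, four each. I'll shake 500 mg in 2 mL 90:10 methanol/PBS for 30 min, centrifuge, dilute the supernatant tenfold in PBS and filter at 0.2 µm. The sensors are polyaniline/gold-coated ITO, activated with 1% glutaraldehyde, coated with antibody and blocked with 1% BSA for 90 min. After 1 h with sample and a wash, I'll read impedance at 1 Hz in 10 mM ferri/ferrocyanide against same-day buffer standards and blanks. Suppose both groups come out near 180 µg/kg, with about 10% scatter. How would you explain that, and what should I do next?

Your sensor responds when aflatoxin binds the immobilised antibody and changes how readily ferri/ferrocyanide exchanges electrons with the surface. A 500 mg portion at 200 µg/kg holds 100 ng, giving 50 ng/mL in the extract and 5 ng/mL after dilution, so your result corresponds to about 4.5 ng/mL, or 90% apparent recovery. Aflatoxin B1 itself is robust. It is degraded by ultraviolet light, alkali, oxidants and strong heating, none of which your samples encounter, and dry powder does not support the mould growth needed to make more.

Because the standards are in buffer, I would consider whether corn components and the remaining 9% methanol shift the response. They might move the absolute value somewhat, but both groups come from one batch and are processed identically, so they share that bias. To hide a real loss, the matrix would have to change at 25 °C by just enough to replace the missing signal, which is implausible after a month sealed, dry and dark.

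The explanation is simply that the aflatoxin kept as well at 25 °C as at −20 °C, within your precision. The 10% shortfall is ordinary for extraction and calibration, and its presence in the frozen portions argues against degradation. With a standard deviation near 18 µg/kg and four portions per group, the 95% confidence interval on the difference is roughly ±30 µg/kg. That excludes a loss much above 15 to 20% relative to freezing, though a few percent would go unseen.

Next, report both means, the apparent recovery and the difference with its interval. At this precision, you can hold these test samples sealed, dry and dark at room temperature for a month. Further time points are needed only if you intend to keep them longer.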